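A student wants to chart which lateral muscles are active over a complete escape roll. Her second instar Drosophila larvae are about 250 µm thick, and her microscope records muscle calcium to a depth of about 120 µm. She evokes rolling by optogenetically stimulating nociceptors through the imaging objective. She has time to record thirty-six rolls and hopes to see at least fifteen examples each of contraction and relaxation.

**1. What will her thirty-six rolls probably show?**

About thirty will show contraction and only about six will show relaxation. Her section captures muscles either entering the C-bend or emerging from it. One might expect an even split, but larvae roll toward the side receiving nociceptive input, which favors contraction on the illuminated side. Clockwise and counterclockwise rolls can still be equally common. The likely cause is stronger stimulation of the nearer nociceptors, although this is unproven. The ratio also has limited support, so she should count the views in her first session.

**2. How should she collect and process the data?**

Her most important decision is the trigger. Nociceptor stimulation suits recruitment timing, but fifteen relaxing views would take about ninety rolls. With her limited time, she should try activating the downstream Goro command neurons, which can give both views, and measure their yield.

She should film at about 60 frames per second to resolve the roughly 1.6-second rotation. She then scores direction and visible phase independently, reports counts before exclusions, and keeps the two views apart in analysis. An active muscle must both brighten and shorten, and tracked ΔF/F in a few recognizable muscles should increase toward the bend.

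To align rolls, she calculates phase = (t − t0)/T, where t0 is when a middle segment's ventral midline is centered and T is the interval until its next centering. Onsets come only from contracting views. Disappearance into the bend gives no offset, because muscles blur together there.

**3. How should she check the chart and interpret dark transverse muscles?**

Homologous muscles should activate almost together along the body. Recruitment should run from ventral to dorsal on one side and back on the other, and opposite rolls should be mirror images. Transverse muscles that stay dark in contracting views should be called undetected in that phase. They may brighten near the stretched side, which she needs relaxing views to assess.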